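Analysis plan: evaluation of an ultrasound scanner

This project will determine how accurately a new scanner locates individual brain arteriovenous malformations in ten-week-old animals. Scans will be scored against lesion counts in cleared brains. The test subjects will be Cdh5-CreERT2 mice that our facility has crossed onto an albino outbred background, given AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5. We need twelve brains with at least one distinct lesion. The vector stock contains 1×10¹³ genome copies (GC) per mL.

We will centre a calibration on 3×10⁷ GC per pup and select the dose that yields about two lesions per brain. A dose borrowed from gene delivery would be far too large, since it is meant to transduce cells widely and a lesion needs just a rare founding event. Even 1×10⁹ GC can produce around 60 lesions, which would cost animals and make it difficult to match each signal to one malformation.

**Calibration.** Our working estimate is mean count λ ≈ dose/(1.6×10⁷ GC). It has little supporting evidence and cannot be assumed for our background or lot. Pilot groups will receive 1×10⁷, 3×10⁷ and 1×10⁸ GC, and we will record counts, spacing and ten-week survival. Dozens of lesions or losses at weaning will trigger a reduction of tenfold or more.

**Preparation.** The diluent will be PBS containing 0.001% Pluronic F-68. Successive dilutions of 1:100 and 1:10, followed by three volumes plus seven of diluent, give the central dose in 10 µL.

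**Administration.** Anaesthetised P5 pups will receive vector retro-orbitally and, at the same sitting, 100 µg subcutaneous tamoxifen in corn oil. Empty vector with tamoxifen will provide Cre-positive controls.

**Enrolment.** We will use N = required brains/(survival × fraction with a lesion). A Poisson mean of 1.9 leaves about 15% of brains empty. With survival provisionally set at 80%, N = 12/(0.80 × 0.85), which rounds up to 18. We will budget for 21 Cre-positive pups and revise this after calibration.

**Reference counts.** A reader blinded to the scans will survey each whole brain, because locations are unpredictable and diameters may be just 300–500 µm. Latex infusion before clearing will confirm arterial supply and venous drainage in a subset. Necropsy will include the spinal cord and spleen, which may also bleed.

**Interpretation.** We will report detections and false positives per animal, noting that lesions driven by viral KRAS overexpression may differ from those of patients.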